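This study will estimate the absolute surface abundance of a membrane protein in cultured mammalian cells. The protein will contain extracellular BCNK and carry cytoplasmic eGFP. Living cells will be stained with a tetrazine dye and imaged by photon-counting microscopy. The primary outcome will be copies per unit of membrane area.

Completeness will not be assumed. For one IL-4 receptor site on HEK293T cells, tetrazine-Alexa568 labeling stalls near one fifth, and harsher staining gains little. Because laboratories disagree, we will check our system after 2, 5 and 30 minutes at 1.6 µM on ice.

Membrane count rates will be divided by the molecular brightness of eGFP or BCNK-reacted dye, from fluorescence correlation spectroscopy. The labeled fraction will be 0.8 × dye molecules/eGFP molecules, a reproducible estimate not yet directly compared with calculated yields. Dye densities from identically stained cells will be divided by it.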